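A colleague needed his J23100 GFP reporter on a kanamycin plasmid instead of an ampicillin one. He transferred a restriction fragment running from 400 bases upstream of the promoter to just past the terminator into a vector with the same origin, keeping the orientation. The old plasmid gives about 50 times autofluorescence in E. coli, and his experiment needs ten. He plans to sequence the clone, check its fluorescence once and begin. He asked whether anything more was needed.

His plan is sound. Moving a short promoter becomes risky when the DNA directly upstream of its -35 box changes, because RNA polymerase contacts that region. A different four-base assembly scar there can shift expression more than tenfold. In that situation, one keeps the old junction or screens random 36-base spacers in the worst context against the original level, since designed spacers are unreliable.

Here, the fragment carries 400 bases of its original upstream DNA. The old junction travels with the promoter, and the new one lies far beyond the region that the bound polymerase touches. The cause is absent, so he needs no tenfold allowance and no spacer library. Adding a spacer would only disturb a context that already works.

He can proceed in the usual way.

1. He should select colonies on kanamycin and confirm the insert and its orientation with a diagnostic digest.
2. He should sequence the cassette and both cloning junctions to exclude mutations or rearrangements.
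3. He should grow the new clone, the old clone and a nonfluorescent control in the same strain and medium, with the appropriate antibiotics, and sample them at the same growth stage.
4. He should measure all three with identical cytometer settings and divide each reporter's geometric mean by that of the control.
5. If the new clone comfortably exceeds ten times autofluorescence, he should freeze a stock and start the experiment.

With the same origin and the same cassette, he can expect broadly similar brightness. A different marker and antibiotic may alter growth or plasmid burden somewhat, and his routine fluorescence check will reveal whether that matters. Should the signal be unexpectedly low, he should look at clone identity and culture conditions first. The upstream sequence would need attention only if he later recloned the bare promoter behind a new fusion site.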